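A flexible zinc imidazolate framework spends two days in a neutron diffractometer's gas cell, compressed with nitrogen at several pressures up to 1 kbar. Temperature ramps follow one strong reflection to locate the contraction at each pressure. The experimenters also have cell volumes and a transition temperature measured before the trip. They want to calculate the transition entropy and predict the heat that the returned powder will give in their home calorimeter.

Begin with what produces the signal. A reflection that jumps at the transition comes only from crystals that still transform. Their two phases have equal Gibbs energies along the boundary, so Δv dp = ΔS(active) dT, and

ΔS(active) = Δv/(dT/dp),

where Δv is their specific volume change. Gas exchange during the transition makes this approximate.

Inserting the earlier volumes assumes that the solid has stayed the same. However, gas that enters the pores can change it lastingly within hours, far below published amorphization thresholds. The transition can shift by tens of kelvin, some crystals become a dense polymorph, and others stop switching, probably because they retain gas. Following one reflection can miss these losses.

If only a fraction f of the mass m transforms, the heat is Q = f m T ΔS(active). Hence

ΔS(total) = Q/(mT) = f Δv/(dT/dp).

The slope says nothing about f, which may be below one half. Every term must therefore describe the exposed powder.

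1. Collect full patterns and calorimetry on unexposed powder as a baseline. Check particle size, since coarse crystals may never transform.
2. Locate the returned powder's ambient-pressure transition afresh, scanning widely for a weak peak.
3. Refine its full patterns above and below that transition. Obtain Δv and f = 1 − w(dense) − w(untransformed), with each w a fraction of total mass.
4. Expose fresh portions for increasing times until their ambient results level off, and set aside ramps collected before that time.
5. Fit dT/dp to pressurized points only, because decompression probably releases some gas.
6. Predict Q and compare it with the measured heat. Report both entropies, treating the calorimetric ΔS(total)/f as a lower bound if any inactive material escapes quantification.

These effects are known from ZIF-4 in nitrogen, and gas retention is inferred. Step 4 tests whether they matter for another pairing. To characterize the empty framework, use fresh powder in a non-penetrating fluid.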